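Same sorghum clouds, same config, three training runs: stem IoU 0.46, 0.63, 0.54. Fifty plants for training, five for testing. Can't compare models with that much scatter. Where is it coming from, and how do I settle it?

Most likely the training is unstable on stems, which make up few of the points, and five test plants are too few to average that out. Each run gets different starting weights, batch order and sampled points.

First evaluate one checkpoint three times, then compare all three models plant by plant.

- If most plants shift together, it's training. Use cross-entropy plus Dice loss, make sure every batch contains stem, and decay the learning rate to about 1% of its starting value. Train until stem IoU levels off.
- If one or two plants cause the swing, it's the small test set. Inspect their labels, especially where sheath meets stem, and apply one rule throughout.
- If the same checkpoint scores differently, it's evaluation. Use evaluation mode, fix the test sampling and score the full clouds.

For comparisons, run five-fold cross-validation over all 55 plants, with identical folds for every model and three seeds each. Use the final checkpoint, or choose one on separate validation plants. Average each plant's score over seeds, then bootstrap the paired differences between models, reporting the seed spread too. If 15 runs per model is too costly, screen with one seed and repeat only the finalists.

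Fixing the seed helps debugging but only hides this scatter. For now, don't trust a gap of 0.1 between single runs.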